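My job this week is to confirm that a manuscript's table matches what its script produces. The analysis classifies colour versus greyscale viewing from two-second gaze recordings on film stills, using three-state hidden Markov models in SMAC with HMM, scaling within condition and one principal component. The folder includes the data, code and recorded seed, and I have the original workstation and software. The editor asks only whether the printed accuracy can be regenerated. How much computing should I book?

The usual single run is a poor test of a weak effect in this pipeline, since another seed moves accuracy a few points and changes whether it is significant. Judging the effect would take training-only preprocessing and 10 preset seeds, each tested against shuffled labels.

But I am checking that code regenerates a number, and I have the seed that produced it. That fixes the random starts, leaving no variation between seeds to explore. I'll book one run, use the recorded seed and tell the editor whether the number matches.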